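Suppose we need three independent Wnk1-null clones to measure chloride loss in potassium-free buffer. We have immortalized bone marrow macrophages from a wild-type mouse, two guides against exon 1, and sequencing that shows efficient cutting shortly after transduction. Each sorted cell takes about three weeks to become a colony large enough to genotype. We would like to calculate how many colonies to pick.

The customary calculation equates the null frequency among colonies with that among freshly edited cells, overlooking that only survivors get genotyped.

Let f be the initial null fraction, and let s be a null's chance of forming a colony relative to other cells. Nulls contribute fs and the rest contribute 1 − f, so the recovered frequency is p = fs/(fs + 1 − f). Among n colonies, we expect np nulls and find at least one with probability 1 − (1 − p)^n.

Without WNK1, excess ion loss promotes NLRP3 activation and probably pyroptosis. In our wild-type line, s may therefore approach zero, taking p with it. Raising f or n then achieves little.

We must raise s by editing macrophages that lack NLRP3, ASC or caspase-1. There, p is roughly 0.2, so picking 35 colonies should supply about seven nulls. That estimate is tentative and the deaths are inferred, so recalculate from your own first batch.

If the inflammasome must stay, bypass colony formation by expanding floxed Wnk1 CreERT2 cells, inducing deletion, and measuring promptly.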